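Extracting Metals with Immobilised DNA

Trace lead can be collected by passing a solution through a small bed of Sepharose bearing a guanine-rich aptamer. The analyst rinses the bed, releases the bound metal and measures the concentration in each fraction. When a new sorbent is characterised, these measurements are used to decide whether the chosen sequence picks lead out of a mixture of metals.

High recovery cannot settle this question. Keeping salts low seems sensible because it limits competition, but it leaves the backbone and support free to bind divalent metals indiscriminately. Potassium-containing saline can also mislead, rejecting cadmium and cobalt while allowing unrelated DNA to retain lead.

A suitable medium suppresses this background, and the starting choice is 5 mM MgCl₂ at pH 6.0, without additives. For a 30 mg bed at 4 °C, use 5 mL for conditioning, 1 mL for the sample and 5 mL for washing. Release the lead at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, each held for seven minutes.

Treat a poly-T bed identically and assay all fractions. Recognition requires two outcomes: competing metals wash away, and lead recovery on the aptamer, typically near 80%, far exceeds that on the control, typically near 10%. Copper binds both beds and is not removed.

Evidence for these conditions is limited to lead aptamers on Sepharose. For other targets or supports, screen media against both criteria.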